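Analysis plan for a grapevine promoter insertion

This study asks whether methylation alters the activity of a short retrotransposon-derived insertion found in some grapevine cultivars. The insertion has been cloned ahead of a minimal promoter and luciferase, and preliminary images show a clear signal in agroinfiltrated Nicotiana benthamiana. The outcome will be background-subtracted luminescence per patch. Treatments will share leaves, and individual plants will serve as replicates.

The primary contrast will use dCas9-TET1 demethylation, because methylation deposited by the host could leave a methyltransferase without effect. Central and terminal guides will be infiltrated and analyzed separately. We will compute R = (targeting/scrambled, active TET1) ÷ (targeting/scrambled, dead TET1) and test log R against zero. Negative logs will indicate support by methylation, and positive logs will indicate repression. Because host methylation is not firmly established, bisulfite sequencing will measure baseline and edited levels. Null results without a methylation change will count as inconclusive. Apparent saturation will move methyltransferase testing to budding yeast, which lacks endogenous methylation.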